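In whole-mount in situ hybridization of regenerating Xenopus laevis tails, a protocol that stains the freshly cut notochord can leave it faint a day later. In intact tadpoles it can be blank. Evidence for this pattern is qualitative and comes from two weakly expressed genes, xRas-dva1 and xRas-dva2. If you optimize on fresh cuts, you risk missing real expression or mistaking poor detection for downregulation.

In X. laevis tail stumps, both transcripts rise during the first day after amputation, although this whole-stump rise does not give their level in the notochord. The xRas-dva1 promoter is strongly active in the notochord at three days.

A likely explanation for the fading is that amputation opens the notochord to reagents and wound epithelium then reseals it. Alternatively, the transcripts may really decline there, or the open cut may trap reagent.

Before interpreting a faint notochord with any probe or species, fix a batch of one-day tails, then cut the healed tip off half of them. Run both groups through your ordinary protocol with antisense and sense probes. Include tails fixed just after amputation to confirm that the run worked.

- If the recut notochords stain specifically and the healed ones do not, access is limiting, so open your samples after fixation or permeabilize them more.
- If both one-day groups are faint, try longer development first, and allow for low expression or a real decline.
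- If both stain specifically, keep your protocol.
- If sense probes stain too, treat the signal as background.

One way to detect these transcripts in the notochord at one and two days combines 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours of development in BM Purple with levamisole. Which steps are needed is not established. A conventional starting point for the enzyme is 10 µg/mL at room temperature. Give sense controls the same extended treatment. Conditions that suit healed tails might still fail in intact tadpoles, so cut some of those after fixation too.

The ordinary protocol is enough to show presence in any sample, freshly cut or healed, that already gives antisense-specific signal. Quantitative RT-PCR and live reporter imaging need no adjustment, because neither depends on probe entry.

When your series includes healed tails, do not take a blank notochord as proof of absence. Run the recut comparison first, and if digestion or development times need changing, set them on the healed samples.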